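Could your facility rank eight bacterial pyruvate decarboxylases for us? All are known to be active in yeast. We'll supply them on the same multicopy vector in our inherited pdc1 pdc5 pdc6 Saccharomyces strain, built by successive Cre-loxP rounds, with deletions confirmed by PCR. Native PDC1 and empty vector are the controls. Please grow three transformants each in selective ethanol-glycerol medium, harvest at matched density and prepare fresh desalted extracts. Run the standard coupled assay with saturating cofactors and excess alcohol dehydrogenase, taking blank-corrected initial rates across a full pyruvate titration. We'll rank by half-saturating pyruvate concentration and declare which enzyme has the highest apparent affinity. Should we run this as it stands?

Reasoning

What does the coupled assay assume? It assumes that pyruvate-dependent NADH oxidation runs only through decarboxylase and alcohol dehydrogenase. In ordinary yeast extract that is nearly true, since there is little NADH-linked lactate dehydrogenase. Desalting removes small substrates, and the empty vector measures what remains.

Is this strain really blank? The three structural genes are confirmed deleted. Aro10 contributes little activity on pyruvate. Repeated Cre rounds can rearrange chromosomes, but all eight enzymes share that background. An inherited strain could carry an undocumented pyruvate-consuming enzyme, since such hosts are often built for lactate production. Would that go unnoticed? No, the empty vector titration would expose it.

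Will the cultures grow comparably? Strains lacking decarboxylase struggle on glucose and need a two-carbon source. Ethanol with glycerol meets that need and removes most selection for enzyme activity. Does varying plasmid copy number matter? It changes maximal rate, but it should not change the half-saturating concentration under initial rate conditions.

Could the kinetics mislead me? Yeast Pdc1 is activated by its substrate and gives a sigmoidal curve. Most bacterial enzymes are hyperbolic, though not all. Ranking by half-saturation from a full titration accommodates both shapes. Cofactor loss during desalting is covered by saturating cofactors, and excess coupling enzyme should keep the decarboxylase limiting. Affinity depends on pH, but a shared buffer gives a fair comparison, and the claim is only about apparent affinity.

I find nothing likely to distort the ranking that these controls would miss, and I am fairly confident in the design. Yes, run it as it stands. The enzyme with the lowest half-saturating concentration has the highest apparent affinity at your assay pH, provided the gap exceeds the variation among transformants.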